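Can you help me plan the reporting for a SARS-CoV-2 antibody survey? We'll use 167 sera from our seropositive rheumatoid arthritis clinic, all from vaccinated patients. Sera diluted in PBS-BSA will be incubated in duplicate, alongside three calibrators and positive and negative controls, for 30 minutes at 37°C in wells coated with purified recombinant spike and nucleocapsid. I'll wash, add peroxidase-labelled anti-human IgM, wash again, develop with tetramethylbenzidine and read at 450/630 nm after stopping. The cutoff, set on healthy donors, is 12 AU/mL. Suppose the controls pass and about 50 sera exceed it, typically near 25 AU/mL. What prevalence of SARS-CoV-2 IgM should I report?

Your conjugate will detect any human IgM left in the well, whether it is bound to viral antigen or to something sitting on that antigen. That matters here because seropositive rheumatoid arthritis patients mostly carry rheumatoid factor, usually an IgM against the Fc region of IgG. Being vaccinated, most will also have anti-spike IgG. That IgG will coat the spike in the wells, rheumatoid factor will bind the clustered IgG, and your conjugate will report it as antiviral IgM. Dilution in PBS-BSA does nothing to remove either component.

Both ingredients will be present in a large share of your sera, so this could readily account for many or most of 50 results at about twice the cutoff. Healthy donors rarely have much rheumatoid factor, so their cutoff doesn't allow for it, and your controls would pass regardless. Even a validation showing no interference from rheumatoid factor would not help if those sera lacked anti-spike IgG. Cross-reacting antibodies to unrelated infections are a much smaller concern with purified recombinant antigens. Some true IgM is possible after recent vaccination or infection, but these readings can't distinguish it.

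I wouldn't report a SARS-CoV-2 IgM prevalence from this run. The 50 of 167, or about 30%, is only the assay's raw reactivity and is probably a substantial overestimate. Pretreat the sera with an IgG/rheumatoid factor absorbent and repeat, ideally for all 167 and at least for the reactive ones. Confirm that a true IgM positive survives treatment, and recheck the cutoff with identically treated donor sera. A useful interference control is rheumatoid factor serum lacking spike antibodies mixed with an IgG-positive, IgM-negative serum, which should react before absorption and not afterwards. Report the fraction of the 167 that remains positive, with its confidence interval and the time since vaccination or infection.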